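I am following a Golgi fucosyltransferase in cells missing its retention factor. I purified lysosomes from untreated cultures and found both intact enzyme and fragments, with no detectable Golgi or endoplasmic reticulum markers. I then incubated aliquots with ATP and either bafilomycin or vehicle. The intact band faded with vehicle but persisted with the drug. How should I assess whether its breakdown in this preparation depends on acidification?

Divide the intact band by LAMP1 in each aliquot, express that ratio as a fraction of its starting value, and compare drug with vehicle across independent preparations. Reproducible protection supports acidification-dependent breakdown.

Bafilomycin becomes misleading when living cells sit in it for many hours, because protein may then be held in the Golgi and never reach its normal site of destruction. You added it after purification, when delivery had already happened and no Golgi exit step remained to block. You can therefore read the protection in the usual way.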